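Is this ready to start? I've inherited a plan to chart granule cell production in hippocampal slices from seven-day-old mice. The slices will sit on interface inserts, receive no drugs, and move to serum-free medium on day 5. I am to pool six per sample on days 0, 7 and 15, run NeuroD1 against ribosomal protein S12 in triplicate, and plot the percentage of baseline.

The handling is ordinary, but the whole chart hangs on one substitution: the amount of a message in place of the birth of cells. Knowing which cells express a gene in vivo doesn't tell me that its total will track their production once the tissue is explanted. Expression might persist for reasons unrelated to new births.

Here the message is NeuroD1, and the error would be a reassuring one. I could draw a level line and tell the lab that our cultures keep making neurons. Under these conditions whole-slice NeuroD1 can barely move in fifteen days, despite a fall of about 90% in granule cell production. I can't rely on multiplying glia to dilute it away, either.

The plan needs revising. DCX becomes the main target, with Hes5 if there is enough RNA. I'll keep the freshly cut baseline and add days 1 and 3, because much of the change comes early. Both should be near half by day 3 and later at 20–30%, though those are starting expectations from sparse data, and I'll label the axis as expression. For production itself, I'll give sister slices BrdU for 48 hours from day 0 or 7, culture them 14 days more, and count BrdU/Prox1 cells per dentate area.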